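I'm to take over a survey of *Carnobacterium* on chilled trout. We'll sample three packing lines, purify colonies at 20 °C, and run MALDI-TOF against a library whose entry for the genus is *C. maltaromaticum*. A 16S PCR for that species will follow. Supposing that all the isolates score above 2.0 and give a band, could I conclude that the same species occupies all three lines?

Both tests ask whether an unknown resembles one familiar thing. Neither tells me what else resembles it. Traits get their reputation for specificity from a limited set of comparisons, and whatever shares them outside that set is counted under the familiar name. In retinal organoids lacking the tumour suppressor RB1, dividing cone precursors carry several markers of other neurons, so even a second positive marker may repeat the mistake.

My PCR could be that second marker. A close relative may share primer sites as well as protein peaks, and it has no library entry to attract the match. I might report one species where there are several.

I know that in *Streptobacillus* a sister species, at roughly 89% genome identity, can score at least 2.0 as *S. moniliformis* and pass two diagnostic PCRs, even though remoter relatives fail. Experience elsewhere is mixed, and I'll have to find out whether my genus behaves that way.

So that outcome would justify only "*Carnobacterium* sp. on all three lines". I'll place isolates from each line in a housekeeping-gene tree with the nearest type strains. Any that fall outside the species cluster will keep "sp." unless their genomes match a type strain at 95–96% average nucleotide identity or better.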